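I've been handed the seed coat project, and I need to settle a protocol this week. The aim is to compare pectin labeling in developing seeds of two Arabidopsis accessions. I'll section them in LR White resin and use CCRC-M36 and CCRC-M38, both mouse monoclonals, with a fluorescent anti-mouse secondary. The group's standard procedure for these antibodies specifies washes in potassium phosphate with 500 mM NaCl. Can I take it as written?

The salt figure makes me pause, so I should recall exactly when it matters. On Arabidopsis LR White sections, 500 mM NaCl washes make the rat LM and JIM cell wall antibodies bind less consistently. People run into that when they extend a CCRC protocol to a mixed panel, and they can then mistake a badly labeled slide for an altered wall.

My tissue, resin and wash all match that description, but my antibodies don't. Both primaries are mouse CCRC antibodies, and this is their customary buffer. I have no rat primary and no anti-rat secondary anywhere in the experiment. Whichever of those two reagents is the sensitive one, it won't be on my slides.

A second buffer or a salt comparison would therefore use up seed sections for nothing. What I need is the ordinary routine, with both accessions processed together, the same dilutions and exposure for each, and the usual control without primary antibody. I'll follow the standard procedure as written and start cutting sections.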